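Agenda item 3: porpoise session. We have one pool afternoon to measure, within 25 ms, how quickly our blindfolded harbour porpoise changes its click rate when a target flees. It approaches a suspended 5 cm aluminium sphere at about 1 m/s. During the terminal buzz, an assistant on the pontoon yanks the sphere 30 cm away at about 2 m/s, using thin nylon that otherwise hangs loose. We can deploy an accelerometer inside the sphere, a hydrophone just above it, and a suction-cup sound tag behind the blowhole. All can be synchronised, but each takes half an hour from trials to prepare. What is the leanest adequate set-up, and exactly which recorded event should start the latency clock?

Start by following the yank from the assistant to the porpoise. The hand moves first, but the nylon must lose its slack and stretch before the sphere goes anywhere. At 2 m/s, just 10 cm of slack takes 50 ms, twice our allowance, so neither the hand nor a spoken cue can start the clock.

Next the sphere moves, which the accelerometer would time well. The blindfolded animal, though, learns of that movement when a click bounces back. A tag behind the blowhole records outgoing clicks and can also pick up their echoes, all on one clock. Buzz clicks are faint and the head shields the tag somewhat, but a metal sphere a few tens of centimetres away is a favourable reflector. Echoes from the surface or pontoon should arrive later if those are well beyond the sphere.

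Now check whether echoes give fine enough timing. Buzz clicks come roughly every 2 to 3 ms, during which the fleeing sphere travels about 5 mm. That adds about 7 microseconds to the round trip, and the shift accumulates with each click. If we stack successive echoes, the range shrinking at 1 m/s turns into one growing at about 1 m/s. Even allowing for acceleration, we should locate that bend within a few clicks, comfortably inside 25 ms.

Finally the porpoise changes its clicking, and the same tag records that. The hydrophone would duplicate those clicks, and the accelerometer would time a movement already visible in the echoes, together costing an hour of trials.

Use only the sound tag, with the sphere about a metre clear of the surface and other reflectors. Start the clock at the first recorded sphere echo whose delay departs from the steady approach trend, and stop it at the first sustained change in click interval. I am fairly confident this will meet your 25 ms requirement.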